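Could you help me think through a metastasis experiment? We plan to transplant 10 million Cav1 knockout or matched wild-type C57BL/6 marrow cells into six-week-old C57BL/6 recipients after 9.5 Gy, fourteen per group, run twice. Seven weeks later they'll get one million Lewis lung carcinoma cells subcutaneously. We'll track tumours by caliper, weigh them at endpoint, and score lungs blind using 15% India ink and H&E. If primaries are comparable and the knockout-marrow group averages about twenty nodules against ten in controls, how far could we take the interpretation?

Comparable primaries would argue against tumour burden explaining the extra nodules, and both groups share the irradiation. Could knockout marrow simply repopulate less well? It would need a severe defect to matter here. Ten million cells is many times a rescue dose, there is little surviving host marrow to compete with, and seven weeks allows myeloid recovery, so uneven engraftment is an unlikely explanation.

If the doubling is statistically supported in both runs, you can conclude that Cav1 in marrow-derived cells restrains spontaneous lung metastasis in this model without appreciably changing primary growth. Identifying the responsible lineage, and whether it affects escape, seeding or outgrowth, would be the next study.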